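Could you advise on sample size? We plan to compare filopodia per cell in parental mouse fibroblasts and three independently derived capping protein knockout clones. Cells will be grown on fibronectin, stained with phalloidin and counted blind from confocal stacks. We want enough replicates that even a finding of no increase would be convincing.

Clonal quirks are the usual worry, but three independent clones cover that reasonably well. What strikes me is that every replicate shares one setting that can itself influence the outcome. Repetition reduces noise, but if the setting suppresses an effect, repetition only makes its absence look more certain.

For you, that setting is fibronectin. Capping protein knockout fibroblasts build excess stress fibers and focal adhesions on it without gaining filopodia, probably because strong adhesion and spreading raise membrane tension. On bare glass or poly-L-lysine they form numerous filopodia. A large experiment could therefore give you a very precise false negative.

Spend your effort on substrates of differing adhesiveness before adding replicates. Run a pilot with all four lines plated sparsely on uncoated glass, poly-L-lysine and fibronectin, keeping serum constant. Try fixing at 3, 6 and 18 hours, and choose the earliest time when all lines have attached and parental spreading is stable. The size of the increase on weak surfaces is unknown, so take your effect and variance estimates from repeats of this pilot. Then set the number of independent platings to resolve the knockout minus parental difference on each surface.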